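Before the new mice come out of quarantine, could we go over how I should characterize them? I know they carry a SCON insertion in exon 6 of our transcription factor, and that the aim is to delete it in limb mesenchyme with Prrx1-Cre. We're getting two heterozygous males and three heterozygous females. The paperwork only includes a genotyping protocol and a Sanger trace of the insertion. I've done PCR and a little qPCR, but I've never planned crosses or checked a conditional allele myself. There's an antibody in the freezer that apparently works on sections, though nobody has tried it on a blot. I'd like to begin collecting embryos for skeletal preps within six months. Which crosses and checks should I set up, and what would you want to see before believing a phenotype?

I'd establish that the allele is harmless without Cre and null after recombination, while breeding the experimental animals in parallel. Six months is feasible, but get Prrx1-Cre males now. Always bring Cre through the father, because this driver recombines in the female germline.

- First, confirm the genotypes and sequence across the insertion, checking both loxP sites and the exon junctions. Set up a PCR that distinguishes wild-type, intact and recombined alleles, and ask about strain background.
- Intercross heterozygotes to make homozygotes. Expect about a quarter, with normal size, skeletons and fertility.
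- At the same time, cross a Prrx1-Cre male to a heterozygous female and keep Cre-positive heterozygous sons.
- At around three to four months, time-mate those sons to homozygous Cre-negative females. A quarter of embryos will be conditional knockouts, with Cre-negative homozygotes and Cre-positive heterozygotes as littermate controls.

With only three females, expand the colony before sacrificing any for embryos. Before believing a phenotype, I'd want the following evidence.

- Cre-negative homozygous limb buds should match wild type in splicing, transcript and protein levels. With or without Cre, SCON's donor can splice straight to exon 7, dropping the rest of exon 6. Alleles vary and some splice normally, so check yours, including mutants. Run RT-PCR from exon 5 to a couple of downstream exons, using DNase-treated RNA and no-RT controls, and sequence even minor bands. Use qPCR at the normal exon 6 to 7 junction alongside a distant assay, which alone can hide skipping.
- Mutant limb buds should show efficient recombination at E10.5 to E11.5. Test forelimbs and hindlimbs separately, since forelimbs delete earlier. Check that any skipping creates an early stop: if exon 6's length after the insertion is divisible by three, functional protein could survive.
- Protein should disappear from mutant limb mesenchyme. Use your antibody on sections, with a control on the same slide, which also tests its specificity. Check the epitope, since an antibody binding upstream of the insertion could detect a truncated protein. Don't rely on qPCR alone, as mutant transcript can persist.
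- The defect should track with genotype in about five or six mutants from at least three litters, scored blind alongside wild types and littermate controls.

Start with Alcian blue and alizarin red preps at E18.5, since mutants may die at birth. Save tissue for genotyping, and include the recombined-allele PCR: that band in a Cre-negative embryo reveals germline deletion.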